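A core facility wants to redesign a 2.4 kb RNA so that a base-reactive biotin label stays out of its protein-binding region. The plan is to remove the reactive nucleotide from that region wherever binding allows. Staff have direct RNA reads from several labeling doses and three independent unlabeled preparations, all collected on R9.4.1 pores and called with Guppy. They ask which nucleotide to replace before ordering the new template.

The redesign depends on knowing the labeled base, so consider how miscalls arise. At position i, define e(i) = mismatches / (matches + mismatches). Write this as b(i) + d(i), the site's normal error plus the change caused by labeling.

Because about five nucleotides influence the signal together, d(i) can plausibly include effects from labeled neighbors. That mechanism is untested, but U, the weakest call, can gain the most errors when C carries biotin. Averaging by letter and removing the average b leaves the average d, which may still peak at U.

The extremes of d are more informative. Estimate b(i) from the unlabeled preparations, using their spread to set depth and noise limits, and rank d(i) = e(i) − b(i). Count bases in both 5% tails, about 120 sites each. Choose the base enriched in the upper tail over the lower tail and the entire RNA, provided this holds at other cutoffs and fails between controls.

Since validation is limited, check indels, dwell times and a known standard before replacing that base.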